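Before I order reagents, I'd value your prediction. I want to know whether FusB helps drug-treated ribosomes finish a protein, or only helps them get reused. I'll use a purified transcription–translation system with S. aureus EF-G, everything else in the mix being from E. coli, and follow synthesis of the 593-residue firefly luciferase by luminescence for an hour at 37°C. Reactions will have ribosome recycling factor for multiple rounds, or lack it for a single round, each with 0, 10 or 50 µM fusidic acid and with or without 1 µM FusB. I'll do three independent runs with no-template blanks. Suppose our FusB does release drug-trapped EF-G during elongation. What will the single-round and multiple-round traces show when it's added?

The mixed species deserve a thought, since S. aureus EF-G has to drive E. coli ribosomes. Translocation is well conserved, though, and this pairing works, so somewhat slower synthesis shouldn't spoil comparisons within it. Your choice of EF-G also gives FusB its proper target, which the E. coli factor would not.

Omitting recycling factor may also allow a little ribosome reuse. That would mislead only if reuse supplied much of the signal, and a clearly lower, earlier plateau in your drug-free reactions without the factor would argue against it. Meanwhile, each luciferase needs nearly 600 translocations, so even occasional trapping at 10 or 50 µM drug should noticeably delay completion.

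I expect FusB to rescue both sets of traces. In single-round reactions, fusidic acid should delay and reduce the light, and FusB should bring an earlier, steeper rise towards the low drug-free plateau. Multiple-round reactions should also recover, with a more sustained rise and higher output. Rescue will probably be less complete at 50 µM, and FusB should give little benefit without drug. Compare whole time courses, because slowed ribosomes may catch up. Single-round rescue would show that FusB helps finish proteins, while leaving open an additional effect on recycling.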